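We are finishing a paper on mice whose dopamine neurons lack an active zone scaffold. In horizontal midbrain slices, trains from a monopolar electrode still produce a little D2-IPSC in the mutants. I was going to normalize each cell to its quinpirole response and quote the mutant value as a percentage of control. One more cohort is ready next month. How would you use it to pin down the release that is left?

Use that cohort to compare the genotypes with norepinephrine axons suppressed. Your trains activate them, and the deletion leaves them working. Their contribution is easy to overlook in controls, yet may be around half your mutant IPSC. Quinpirole normalization cannot help, because both sources share the same D2 receptors.

Record one cell per slice under AMPA, NMDA, GABA-A and GABA-B blockade. Wait at least five minutes after break-in, then deliver one train per minute. In mutants and controls alike, average three stable peaks at baseline, again after about eight minutes of the α2 agonist UK14,304 (1 µM), and again after about eight minutes of idazoxan (1 µM), which should reverse the drop.

Your headline number is the mutant mean in UK14,304 as a percentage of the control mean in UK14,304. Average and bootstrap by mouse, and show the baseline ratio too.

Expect similar absolute drops, with a larger proportional drop in mutants. Matching proportions would suggest rundown or an effect on dopamine neurons themselves. Avoid calling the remainder scaffold-independent, as some protein may persist.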